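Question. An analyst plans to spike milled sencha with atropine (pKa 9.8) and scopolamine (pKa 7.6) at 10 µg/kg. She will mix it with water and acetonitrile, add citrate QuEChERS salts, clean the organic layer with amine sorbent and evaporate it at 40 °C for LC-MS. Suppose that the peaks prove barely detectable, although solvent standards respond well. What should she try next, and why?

Model answer. The procedure commits to one fraction without establishing where the target goes. When conditions send the target elsewhere, a routine separation becomes a loss that later steps cannot repair. For example, complexes of the immune protein BAFF with a soluble receptor precipitate on ice, for reasons unknown, so a cold clarifying spin removes the desired product.

Here the neglected fraction is the aqueous layer. Citrate sets the pH at 5 to 5.5, at least two units below either pKa, leaving under 1% of each alkaloid uncharged. The ions probably remain largely in the water, and the analyst might wrongly blame an insensitive instrument.

Customary hydration markedly depresses these signals in spiked tea, so she should first omit it. She should vortex 2.5 g with 20 mL of acetonitrile, shake for 30 minutes, and add about 1.6 g of salts. Water may also extract substances that suppress ionisation, so she should test both versions at equal acetonitrile volumes, spiking blanks before and after extraction. The before-to-after ratio of raw areas gives recovery, while comparing the later spike with a solvent standard reveals suppression. She should restore the water only if these measurements favour it.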